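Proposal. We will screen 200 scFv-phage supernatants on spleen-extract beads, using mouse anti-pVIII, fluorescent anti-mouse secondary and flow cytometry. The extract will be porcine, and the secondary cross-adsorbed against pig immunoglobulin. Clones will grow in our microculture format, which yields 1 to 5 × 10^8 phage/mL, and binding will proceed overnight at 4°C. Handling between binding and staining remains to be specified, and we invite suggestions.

Review. Immunoglobulin in spleen would ordinarily raise concern about the secondary, but cross-adsorption addresses that. Unequal inputs also catch my eye, because sheer abundance can raise nonspecific signal. In phage screens, that can justify staining with free phage present, probably because they divert excess antibody.

However, the rise in background after simply spinning off the supernatant appears between 10^9 and 10^10/mL. Your best producers fall short of that range, so conventional handling should serve, provided control phage at your highest yield confirm low background on this extract. Specify that the beads are pelleted, the supernatant removed and anti-pVIII applied, followed by a wash and the secondary, with scFv-free phage processed alongside.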